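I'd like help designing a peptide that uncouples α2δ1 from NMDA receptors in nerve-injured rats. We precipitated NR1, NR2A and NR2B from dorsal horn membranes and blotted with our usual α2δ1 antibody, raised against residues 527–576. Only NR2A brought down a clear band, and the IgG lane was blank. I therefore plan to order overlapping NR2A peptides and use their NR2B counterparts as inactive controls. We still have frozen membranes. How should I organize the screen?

Hold the order until you have retested the NR2A preference, because both your target and your controls depend on it. An internal antibody can recognize α2δ1 in lysate and on one subunit while overlooking the pool on another. Your NR2B controls could come from a real partner.

1. Repeat the three precipitations and verify bait recovery.
2. Split each reduced eluate across three gradient gels, each with input and IgG lanes, and transfer to 0.2 µm PVDF.
3. Probe one for the α2 N terminus (140–150 kDa), one for δ1 (about 17 kDa plus sugars) and one with your usual antibody. Use secondaries that avoid comigrating IgG chains.
4. Accept every subunit whose N-terminal and δ1 signals repeatedly exceed IgG, whatever your usual antibody shows. A negative requires all three probes to be blank.

If all subunits qualify, drop the assumption of an NR2A-specific site and use scrambled controls. Read the screen with both new antibodies too.

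Evidence for this blind spot is limited, and glycosylation is only a suspected cause, but these blots will show whether it affects your tissue.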